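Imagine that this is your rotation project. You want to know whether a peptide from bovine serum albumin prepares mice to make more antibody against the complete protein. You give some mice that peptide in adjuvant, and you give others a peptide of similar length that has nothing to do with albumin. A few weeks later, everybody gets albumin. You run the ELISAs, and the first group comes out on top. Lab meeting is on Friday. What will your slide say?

It should say that the groups differ, and stop there. You see a gap, but did one group go up, or did the other go down? A supposedly irrelevant peptide can knock the later titer down by about half a log. That's threefold, plenty to make an ineffective peptide look exciting. And it can do that with no sequence resemblance and no detectable T cells or antibodies after priming. The evidence is limited, and we don't know how common this is, so please don't just divide by three.

Here is how you find out. First, and above all, repeat with mice that get adjuvant and no peptide, alongside your two original groups. Include buffer too, to see what the adjuvant does, and another unrelated peptide if you can afford it. Immunize them all with albumin identically.

Second, use enough mice. Square the standard deviation of your log10 titers, multiply by sixteen, and divide by the square of the log difference you're seeking. That's roughly the number per group for eighty percent power. Add some for multiple comparisons.

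Third, split the gap. Test minus control equals test minus adjuvant, plus adjuvant minus control. Get each piece from an ANOVA on the logs, with Tukey intervals. Ten to the power of a difference gives you its fold change.

Fourth, read the pieces. Did your peptide beat both the control and adjuvant alone? Then you have enhancement. Is it level with adjuvant, with the control underneath? Then the control suppressed. Are the intervals huge? Then you can't say yet.

Fifth, examine that control at the very end. Look for responses against it, and compare those animals' albumin-specific cytokines with the adjuvant-only group's.

Finally, measure antibodies to individual albumin peptides, because priming can boost reactivity to your peptide and those overlapping it while the total stays put. Once you know who moved, you may start asking why.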